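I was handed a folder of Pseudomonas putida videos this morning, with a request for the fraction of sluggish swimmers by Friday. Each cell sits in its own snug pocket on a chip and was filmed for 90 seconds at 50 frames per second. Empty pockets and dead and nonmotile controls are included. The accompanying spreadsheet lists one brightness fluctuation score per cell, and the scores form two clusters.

I could just fit the clusters, but what does a low score mean? A cell this confined may stall for a long stretch and then recover. Counting it as sluggish would inflate my answer, however well the clusters replicate.

So I need the raw intensity traces. I'll slide a 5-second window along each, divide its standard deviation by an empty pocket's, and see whether individuals change level. The controls are for comparison, and I won't discard cells that resemble them.

If the pooled windows are bimodal with cells weighted equally, I'll fit two Gaussians and cut where the weighted curves cross. Each cell then gets q, its share of low windows. I'll provisionally call q above 0.9 persistently slow, below 0.1 persistently fast, and the rest switching. Those limits are untested, so I'll vary them.

Friday's number is the persistently slow fraction under confinement, with mean q listed separately as time spent slow. Ninety seconds may be too short. If that fraction keeps dropping as I analyze longer excerpts, I have only an upper bound.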